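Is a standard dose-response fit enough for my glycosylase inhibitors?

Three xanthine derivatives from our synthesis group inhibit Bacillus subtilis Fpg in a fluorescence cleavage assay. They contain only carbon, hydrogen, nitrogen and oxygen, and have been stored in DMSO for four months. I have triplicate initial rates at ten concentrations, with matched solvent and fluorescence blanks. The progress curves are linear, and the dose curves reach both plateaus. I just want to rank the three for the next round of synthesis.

Yes, fit the curves as usual and rank by IC50. Stored DMSO stocks cause a particular problem with thiones such as 2-thioxanthine, which can form a disulfide that oxidises Fpg's zinc finger. Your compounds contain no sulfur and cannot form that species, so this ranking needs no disulfide check, zinc-release assay or excess-TCEP control. Subtract the blanks, normalise rates to solvent alone, and fit a four-parameter logistic curve against log concentration. Report each IC50 with its confidence interval and the substrate concentration used.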